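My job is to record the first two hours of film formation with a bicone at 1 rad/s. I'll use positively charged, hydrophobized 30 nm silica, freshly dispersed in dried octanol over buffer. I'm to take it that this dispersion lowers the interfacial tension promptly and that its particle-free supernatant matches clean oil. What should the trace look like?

Most people would ask about surfactant contamination, but that should lower the supernatant's tension too.

With dense particles overhead, I do wonder about confusing contact with incorporation, as happens when a protein trapped in a bacterial wall is declared bonded to it. The equivalent here needs a deposit to build up. In runs lasting days, even silica repelled by the interface settles on it and drives the modulus upward, probably after absorbed water has made the particles aggregate.

But I start dry and stop at two hours. Positive silica in initially dry octanol clouds the interface on a scale of two days, and unaggregated particles fall less than a micrometer during my run. The tension also gives separate support for adsorption.

I expect the modulus to rise slowly as the film forms, perhaps staying below detection for much or all of my run, since elasticity needs high coverage and levelling off takes around half a day. I'll run the ordinary time sweep and read it as early film growth.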